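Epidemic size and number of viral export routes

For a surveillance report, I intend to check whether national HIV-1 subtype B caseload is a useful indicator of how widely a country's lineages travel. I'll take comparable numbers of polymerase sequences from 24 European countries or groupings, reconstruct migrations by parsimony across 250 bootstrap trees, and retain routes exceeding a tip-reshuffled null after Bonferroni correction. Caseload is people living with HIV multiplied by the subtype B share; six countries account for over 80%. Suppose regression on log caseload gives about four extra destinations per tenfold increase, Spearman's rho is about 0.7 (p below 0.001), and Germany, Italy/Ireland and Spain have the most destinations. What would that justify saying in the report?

Parsimony assigns countries to the internal branches of a tree using the fewest changes of location, and each change counts as a migration. Countries contributing more sequences tend to acquire more inferred migrations, so the first concern would be that caseload merely stands in for sampling effort. Your design deals with that by taking comparable numbers from each country and retaining only routes that exceed a reshuffled null with the same sample sizes. The bootstrap trees allow for uncertainty in branching, and Bonferroni correction makes the retained routes a conservative set.

The concentration of cases in six countries could let a few points dominate a regression on raw caseload. Taking logarithms greatly reduces that leverage, and Spearman's correlation depends only on rank, so being enormously larger gives a country no extra weight. A rho of about 0.7 across 24 units is a substantial association that agrees with the regression.

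The result would therefore justify describing caseload as a useful, approximate indicator of how widely a country's lineages spread within the sampled European network. Suitable wording would be:

“Countries with larger HIV-1 subtype B epidemics exported lineages to more European destinations. Each tenfold increase in estimated caseload was associated with about four additional destinations (Spearman's rho approximately 0.7, p < 0.001; 24 countries or groupings). Germany, Italy/Ireland and Spain had the most destinations. Subtype B caseload is thus a useful indicator of the geographical breadth of viral export.”

Give the slope's confidence interval and include a labelled scatterplot so that readers can see how individual countries depart from the trend. Define a destination as a country or grouping reached by a statistically supported route, and keep Italy/Ireland labelled as one unit. For surveillance purposes, the countries with the largest subtype B caseloads are reasonable priorities for cross-border monitoring.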